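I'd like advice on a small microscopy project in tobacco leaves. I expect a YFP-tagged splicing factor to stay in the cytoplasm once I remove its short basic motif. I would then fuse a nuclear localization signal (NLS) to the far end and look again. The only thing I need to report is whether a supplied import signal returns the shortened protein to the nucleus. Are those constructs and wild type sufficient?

Yes. Trouble arises when restored co-immunoprecipitation is taken to mean that a motif serves only import. An added NLS hides the motif's importance in that way for tagged VIN3 and VAL1 overexpressed in HEK293T cells, so association questions call for third-position mutants of the native NLS core. You are asking only about location, which imaging answers directly.

Image your three constructs with a nuclear marker under identical settings, and compare nuclear with cytoplasmic fluorescence. If the fusion accumulates in nuclei, report that an import signal restores the deletion's localization.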